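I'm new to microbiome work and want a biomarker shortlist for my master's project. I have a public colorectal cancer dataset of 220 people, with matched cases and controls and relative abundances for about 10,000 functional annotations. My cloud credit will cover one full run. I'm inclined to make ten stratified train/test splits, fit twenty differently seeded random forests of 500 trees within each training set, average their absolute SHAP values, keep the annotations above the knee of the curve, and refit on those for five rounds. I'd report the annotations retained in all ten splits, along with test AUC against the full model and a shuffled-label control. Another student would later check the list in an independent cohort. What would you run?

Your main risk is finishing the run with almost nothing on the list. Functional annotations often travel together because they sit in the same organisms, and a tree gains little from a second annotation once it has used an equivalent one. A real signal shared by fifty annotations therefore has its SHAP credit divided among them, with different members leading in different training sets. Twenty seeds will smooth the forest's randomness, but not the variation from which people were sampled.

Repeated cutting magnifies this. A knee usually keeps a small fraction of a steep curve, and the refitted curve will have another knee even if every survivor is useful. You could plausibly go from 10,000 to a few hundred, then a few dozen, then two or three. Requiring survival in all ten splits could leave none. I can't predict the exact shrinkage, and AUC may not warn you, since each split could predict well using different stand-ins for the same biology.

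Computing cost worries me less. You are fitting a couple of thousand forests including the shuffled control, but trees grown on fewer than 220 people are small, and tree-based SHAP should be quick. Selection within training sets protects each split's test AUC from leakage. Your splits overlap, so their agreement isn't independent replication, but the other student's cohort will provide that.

Before loosening the rule for agreement, I would ask whether some of the disagreement comes from the scoring method itself. SHAP explains a fitted model well, but that doesn't guarantee the same features clear a cutoff in different samples. What happens next is suggested by a small amount of experimental evidence, beyond anything your design implies: the forest's built-in Gini importance often gives a larger unanimous list, while SHAP's can be empty with no obvious loss of AUC. Findings vary among groups, and they concern repeatability rather than biological truth, so test the difference in your cohort.

Run your splits, seeds and controls as planned, but cut at the knee of the averaged Gini curve. For the test, obtain SHAP rankings from the same initial forests and count how often each method selects each annotation, which needs no extra fitting. Keep the intermediate lists and inspect earlier rounds if the fifth leaves only a handful. The annotations shared by all ten splits then go for independent validation.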